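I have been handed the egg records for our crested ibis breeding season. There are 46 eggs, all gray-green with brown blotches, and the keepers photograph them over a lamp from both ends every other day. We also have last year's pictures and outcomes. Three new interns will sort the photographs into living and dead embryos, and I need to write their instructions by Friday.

Most people would borrow the poultry rule that vessels mean life and a blood ring means death. Our shells can hide both, so interns who require vessels would write off living embryos. The air-cell border is easier to see, and it blurs as the contents break down after death.

My sheet will say: "Find the bright space at the blunt end. Mark ALIVE if its border is sharp and smooth, NOT ALIVE if it is blurred or the cavity is vague, and UNREADABLE if the picture is poor. Missing vessels do not mean death."

The border sharpens over roughly Days 7–12, so I will treat blur before then as inconclusive. For doubtful eggs, a uniformly dark, clearly edged shadow at the pointed end supports life.

Last year's pictures can supply age-matched references and a separate blind test. This cue is unproven on its own, so I will check how many living and dead embryos each intern recognizes and calculate kappa for their agreement. An experienced keeper will candle any egg again before it is discarded.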